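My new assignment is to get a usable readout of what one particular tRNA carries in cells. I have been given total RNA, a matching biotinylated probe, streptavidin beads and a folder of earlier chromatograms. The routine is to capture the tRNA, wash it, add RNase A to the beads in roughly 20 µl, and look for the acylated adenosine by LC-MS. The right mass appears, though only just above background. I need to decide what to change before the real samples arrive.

Most people would pour in extra beads. However, my signal depends on release as well as capture, and at this volume, doubling beads that already cover the probe can leave well under half of it. I'll set the milligrams at 1.25 × probe (pmol) ÷ oligonucleotide capacity (pmol/mg), then increase the RNA to lift the peak. More beads make sense only if capacity falls short. Since that margin is provisional, I'll compare it with half and double in triplicate, and settle on the least that performs about as well as any.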